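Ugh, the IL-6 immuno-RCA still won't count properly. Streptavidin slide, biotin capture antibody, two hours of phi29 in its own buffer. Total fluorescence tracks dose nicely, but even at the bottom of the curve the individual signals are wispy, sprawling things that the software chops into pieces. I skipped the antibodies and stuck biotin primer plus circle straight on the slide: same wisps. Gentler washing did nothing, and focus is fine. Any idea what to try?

Try 15% PEG 4000 in the phi29 reaction. The wisps are probably single long products sprawling across the slide. Your primer-only test clears the antibodies, and the dose response shows that amplification works.

Use that primer and circle setup, diluted until objects are well separated, to try these changes in order:

1. Add 15 µL of 50% PEG 4000 per 50 µL reaction in place of water, keeping your two hours. Products should grow as bright, round spots that survive washing, possibly because PEG keeps the DNA off the surface. The optimum may vary with the slide, so compare 0, 10, 15 and 20%.
2. Make the surface less sticky. Block with 1% biotin-free BSA for 30 minutes, and have 0.2 mg/mL BSA and 0.05% Tween 20 in the reaction, since the supplied buffer may lack them. If this alone works, adsorption was the problem.
3. If they still spread, stop at 30 or 60 minutes, because two hours may be adding mostly sprawl.

I'd skip compaction oligos, which tend to give far fewer countable spots than PEG here. Pick the condition with plenty of bright, round spots whose count changes least with threshold, then put the antibodies back.

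If wisps survive all three, move to biotin-PEG glass with neutravidin. Meanwhile, smooth the images and turn off watershed splitting. Total fluorescence remains a usable readout, and you'll want it anyway at the top of the curve, where spots overlap.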